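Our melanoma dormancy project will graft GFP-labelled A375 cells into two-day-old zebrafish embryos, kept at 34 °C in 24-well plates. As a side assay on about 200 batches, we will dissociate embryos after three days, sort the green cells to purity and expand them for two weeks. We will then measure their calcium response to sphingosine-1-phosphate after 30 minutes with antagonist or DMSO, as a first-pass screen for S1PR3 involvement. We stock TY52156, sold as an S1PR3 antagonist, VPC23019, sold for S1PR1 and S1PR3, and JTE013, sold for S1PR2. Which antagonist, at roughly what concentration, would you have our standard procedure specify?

A calcium rise after sphingosine-1-phosphate can come through several receptors, notably S1PR2 and S1PR3. For a smaller rise to point towards S1PR3, the antagonist must block that receptor well while largely sparing the others.

JTE013 is aimed at S1PR2, so it addresses a different question. VPC23019 is considerably more potent at S1PR1 than at S1PR3, meaning that a dose sufficient for your target would block both. TY52156 is the closest match. Its binding affinity is around a tenth of a micromolar, but intact cells usually need more, because the drug must compete with the added lipid and a few unblocked receptors can still give a large calcium signal. About 10 µM is a conventional working concentration. Some action on other targets is possible there, which would matter for a final mechanistic claim but is tolerable in a first-pass screen.

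Next, consider whether the cells' history disturbs the comparison. Sorting removes zebrafish cells, so the drug will be acting on human receptors. Two weeks of growth allows recovery from dissociation and the cooler embryo temperature. It may also erase a dormant state, so the result describes the expanded cells, but those are the cells you have chosen to screen. GFP can add background with green calcium dyes, yet that background is shared by the antagonist and DMSO wells from each batch and should not create a difference between them. Finally, thirty minutes is long enough for the drug to reach its receptor and too short for altered growth to explain a weaker response.

Specify TY52156 at 10 µM for the 30-minute pretreatment, compared with the same final concentration of DMSO. I am confident this is the best of your three compounds for a first look at S1PR3 involvement, and reasonably sure of the dose.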